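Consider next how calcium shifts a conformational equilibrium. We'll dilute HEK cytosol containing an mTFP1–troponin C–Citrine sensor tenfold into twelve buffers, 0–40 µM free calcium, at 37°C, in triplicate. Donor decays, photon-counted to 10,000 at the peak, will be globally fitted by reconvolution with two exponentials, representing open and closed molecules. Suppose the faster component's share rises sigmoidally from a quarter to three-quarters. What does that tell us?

If I imagine this yielding a wrong answer despite good residuals and tight triplicates, the step I would suspect is assigning each exponential to one conformation. A donor with its own fast component would have some open molecules counted as closed, and the fit could look perfectly healthy.

How likely is that here? It would be a serious worry with ECFP, but mTFP1 decays very nearly as a single exponential. A small intrinsic component could shift the endpoints somewhat. To produce the transition, though, it would have to grow by half the total amplitude in response to micromolar calcium, and mTFP1 has no calcium-sensing site to do that. Troponin C does, and closing it should increase transfer to Citrine and shorten the donor lifetime.

I also wonder about molecules with immature or dark Citrine, which would decay slowly even when closed. They could plausibly explain part of the shortfall from 100%, but they should form the same fraction of every aliquot of one cytosol. They would compress the curve without creating it or moving its midpoint.

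So I read this as calcium shifting the sensor from a mainly open, low-FRET population to a mainly closed, high-FRET one. Provided the shares are pre-exponential amplitudes, since photon shares undercount the quenched state, the apparent closed fraction rises from about a quarter to about three-quarters. The midpoint gives the apparent calcium affinity at 37°C in these buffers, and the steepness gives the apparent cooperativity, with the endpoints being approximate occupancies within the two-state model.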